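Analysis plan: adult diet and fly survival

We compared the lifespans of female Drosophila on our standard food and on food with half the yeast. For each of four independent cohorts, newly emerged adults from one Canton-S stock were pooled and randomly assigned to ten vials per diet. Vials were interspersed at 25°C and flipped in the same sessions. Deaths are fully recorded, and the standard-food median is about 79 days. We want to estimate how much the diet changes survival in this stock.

We considered whether the groups could have inherited different infections. That problem arises when each comes from its own stock, because symptomless Nora virus is common and can persist in just one. An infected control may then make the other line seem about 30–60% longer-lived, although this range is uncertain, and a control median of 45–60 days would not exclude it. Such comparisons need RT-qPCR of every stock, embryo bleaching, recolonization without untested feces, and later checks for reinfection.

Here, both groups were drawn at random from one pool. They began with the same genotype and microbial history, so a difference between stocks cannot explain the result. Survival on standard food is also in the healthy range. The analysis will therefore proceed on the existing records.

We will calculate a median for each diet in each cohort and fit an ANOVA with diet as the factor and cohort as a block. We will report the difference in days with its 95% confidence interval, and interpret it as the diet's effect in this stock.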